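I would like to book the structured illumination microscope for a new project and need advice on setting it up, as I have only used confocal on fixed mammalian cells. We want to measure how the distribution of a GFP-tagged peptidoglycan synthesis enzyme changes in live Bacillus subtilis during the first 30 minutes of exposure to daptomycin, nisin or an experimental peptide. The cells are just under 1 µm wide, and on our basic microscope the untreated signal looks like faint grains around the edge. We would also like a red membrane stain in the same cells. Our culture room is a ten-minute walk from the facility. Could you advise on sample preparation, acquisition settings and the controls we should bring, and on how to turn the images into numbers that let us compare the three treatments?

Book a pilot session first, because faint GFP may bleach under SIM. I'd image fresh cells at each time point.

1. Grow cells beside the microscope in a portable heated shaker to an OD600 of about 0.3, and treat there, since cooling and oxygen starvation move membrane proteins.
2. Try twice the MIC, sampling at 0, 5, 15 and 30 minutes. Daptomycin needs 1.25 mM calcium, so include it throughout.
3. Stain with 0.5 µg/ml Nile red for the last five minutes, mount on warm 1.2% agarose containing drug under a 170 µm coverslip, and image immediately.
4. Start with single-plane SIM at mid-cell, using 488 then 561 nm and 30 to 100 ms exposures. Ask staff to match the oil and align the channels.
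5. Bring untreated, untagged and single-colour controls, plus 100 µM CCCP to show what depolarization alone does.

Keep reconstruction settings fixed and inspect the raw data, as SIM can turn noise into grains. If they appear in untagged cells too, use deconvolved widefield.

Outline cells with MicrobeJ and measure variation in GFP around the perimeter (standard deviation divided by mean), membrane to cytoplasm ratio and correlation with Nile red. Count large and small foci separately too. If your enzyme is MurG, both depolarization and lipid II binding can produce large foci, so the more telling difference may be whether the small ones persist, vanish or give way to cytoplasmic signal. Check this in the pilot. Take intensities from the summed raw frames. Aim for 100 cells per condition on three days, treating days as your replicates.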